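A cell biologist recreating vesicle formation in a tube would naturally assume that the standard acetate buffer is a bystander. But acetate fits a pocket that the vesicle's coat uses to pick up cargo, and its sheer numbers possibly crowd cargo out.

Fungal geneticists have their own supposed bystander, the sugar that keeps cells intact once their walls are removed. In Ilyonectria, its identity inexplicably makes or breaks gene transfer. In each field, the background may help determine the result.

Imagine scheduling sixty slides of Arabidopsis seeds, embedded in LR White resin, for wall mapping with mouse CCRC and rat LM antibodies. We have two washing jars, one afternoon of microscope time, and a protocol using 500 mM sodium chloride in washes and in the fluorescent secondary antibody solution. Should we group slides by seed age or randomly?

Either schedule treats a concentrated ingredient as neutral for every reagent, although abundance can make weak interference substantial. The supposed bystander is now salt. Informal evidence says it can unsettle LM and JIM antibodies, probably weakening their hold on wall sugars. Dim slides could pass for developmental change.

So group by antibody family first, then randomise ages. No substitute ingredient is called for, just less salt: wash the rat antibodies and dilute their secondary in phosphate with 100 mM sodium chloride, keeping 500 mM for CCRC. If rat slides alone look faint, compare both concentrations before blaming the secondary or the seeds.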